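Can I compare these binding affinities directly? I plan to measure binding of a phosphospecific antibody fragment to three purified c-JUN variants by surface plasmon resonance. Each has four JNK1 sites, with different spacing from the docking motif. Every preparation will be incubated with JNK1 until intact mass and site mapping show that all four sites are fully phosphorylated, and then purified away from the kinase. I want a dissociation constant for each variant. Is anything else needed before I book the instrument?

Best answer: Go ahead with the ordinary binding comparison, using the fully phosphorylated preparations you describe.

Extra kinetic work is needed when an experiment depends on which site JNK1 reaches first, as with partly phosphorylated samples. In purified c-JUN, local sequence outweighs distance among sites downstream of the docking motif, so spacing is a poor guide to which phosphates such samples carry. Findings on that point vary from lab to lab, and you would check by running time courses on the original and a segment-swapped construct. Your samples, however, will have all four sites filled. The finished molecule is the same whichever phosphate arrived first.

1. Phosphorylate each variant and verify completion as planned. Give slower preparations more time, since equal incubation need not mean equal occupancy.
2. Remove JNK1 and nucleotides, and exchange all the variants into the same running buffer. This avoids competition from the kinase and signals caused by mismatched buffers.
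3. Measure protein concentrations and check for aggregation, because errors in the injected concentration carry through to the affinity.
4. Capture each variant at a similar low density, leaving a reference surface empty. Low loading reduces rebinding and transport effects.
5. Inject the antibody fragment over a range from roughly one tenth to ten times the expected dissociation constant. Include buffer blanks and an unphosphorylated c-JUN control.
6. Subtract the reference and blank signals. For simple one-to-one binding, calculate KD = koff/kon, and inspect the residuals to confirm that the model fits.
7. Repeat with independent preparations and report the uncertainty for each variant.

Read any reproducible affinity difference as a property of the fully phosphorylated variants. Phosphorylation order cannot explain it, so book the instrument and compare the constants directly.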